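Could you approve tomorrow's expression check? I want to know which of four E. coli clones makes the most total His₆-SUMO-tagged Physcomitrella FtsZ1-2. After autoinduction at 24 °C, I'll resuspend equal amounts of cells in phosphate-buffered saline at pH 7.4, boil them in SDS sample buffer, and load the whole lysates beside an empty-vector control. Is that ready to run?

An all-purpose buffer can mislead when it meets a protein with unusual solubility, because whatever precipitates drops out of the measurement. Recombinant FtsZ1-2 does aggregate at neutral pH and in higher salt, like FtsZ2-1. That is why their assembly with GTP is assayed in sodium-free 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol.

For aggregation to distort your ranking, however, you would need to discard insoluble material or measure activity. You are boiling whole cells in SDS, which dissolves ordinary aggregates, so clumped and soluble protein will reach the same band. Keep the saline, run the gel as planned, and choose the clone with the strongest fusion band.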